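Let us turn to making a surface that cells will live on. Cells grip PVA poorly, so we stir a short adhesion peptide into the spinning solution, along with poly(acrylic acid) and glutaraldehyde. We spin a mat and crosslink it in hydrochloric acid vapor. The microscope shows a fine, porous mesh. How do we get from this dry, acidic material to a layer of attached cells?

Your choice of first liquid decides the outcome. Choose water or medium, and the mesh survives while the peptide seeps away, taking its entire advantage over ordinary PVA with it. Instead, go directly into one molar sodium hydroxide, which is caustic, for twelve hours at room temperature. Then wash with medium until the pH stays normal. The peptide now remains, with no separate coupling reaction. We do not know why, and the evidence comes from a single formulation, so test yours by following a labeled peptide. Remember the order: cure, base, then wash.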